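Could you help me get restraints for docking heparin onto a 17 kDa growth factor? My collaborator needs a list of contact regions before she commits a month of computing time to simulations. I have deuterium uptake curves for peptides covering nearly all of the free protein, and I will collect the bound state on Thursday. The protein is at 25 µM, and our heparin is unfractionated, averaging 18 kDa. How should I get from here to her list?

Most people would saturate the protein, but long chains collect several proteins apiece. Even equimolar heparin can protect everything and wipe out peptides, giving misleading restraints.

Begin with five proteins per chain: 25 µM × 18 kDa / (1000 × 5) gives 0.09 mg/mL heparin. Label this, a 2:1 mixture and free protein for 30 seconds or less. Lower the heparin if protection is global, and raise it gradually if none appears. Take restraints from the lowest amount giving localized protection with good coverage. Results vary between laboratories, so check that your footprint repeats before sending it.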